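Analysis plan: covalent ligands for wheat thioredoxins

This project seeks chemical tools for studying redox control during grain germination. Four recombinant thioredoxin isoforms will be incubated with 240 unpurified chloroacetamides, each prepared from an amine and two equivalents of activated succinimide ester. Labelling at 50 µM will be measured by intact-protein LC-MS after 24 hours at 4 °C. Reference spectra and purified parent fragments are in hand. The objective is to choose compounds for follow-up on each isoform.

Sample treatment will be fixed separately for every isoform before library material is used. A uniform hydroxylamine quench would remove excess ester, but it can also eliminate the protein signal, and sequence similarity does not guarantee tolerance. No generally safe concentration is known.

Each isoform will therefore undergo the complete incubation with vehicle, hydroxylamine alone, quenched amine-free mixture and unquenched amine-free mixture. Absolute signal, mass and +76 Da additions will be recorded.

Isoforms retaining signal will receive aliquots freshly quenched at the tested concentration. Those losing signal to hydroxylamine will be screened unquenched if the corresponding blank remains predominantly unmodified. Failing that, ester will be reduced or products purified.

All plates will carry vehicle and reagent-only controls to quantify background. A hit must show the expected single adduct above the level given by its purified parent at 50 µM. Multiple labelling will disqualify a compound.

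Rankings will stay within an isoform and treatment. Hits will require confirmation in purified form, and selectivity will be assessed separately by competitive profiling in grain lysate.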